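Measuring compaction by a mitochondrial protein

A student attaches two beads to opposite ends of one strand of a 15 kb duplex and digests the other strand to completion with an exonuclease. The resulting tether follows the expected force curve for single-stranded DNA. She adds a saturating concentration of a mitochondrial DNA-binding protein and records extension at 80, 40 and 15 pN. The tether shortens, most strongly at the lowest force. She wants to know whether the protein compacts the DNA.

Shortening is ambiguous when a melted duplex retains a slack complement, because protein can couple the strands and spread the tension over both. Here the complement has been digested. One strand carries the full load before and after binding, so the student can read the shortening as a protein-induced change in that strand's conformation.

At each force, she subtracts the coated extension from the bare extension and divides by 15,000 to obtain compaction per nucleotide. She reports each value with its force. The larger effect at 15 pN is expected, since tension opposes bending and wrapping.

To describe the change further, she equilibrates the complex at high force and records a rapid release curve, so that the amount of bound protein stays nearly constant. She fits this curve with an extensible freely jointed chain and compares the parameters with those of the bare tether. A reduced contour length indicates DNA taken up by protein, whereas a reduced persistence length suggests bending or greater flexibility. Below about 10 pN, she allows for secondary structure, whose disruption lengthens the tether.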